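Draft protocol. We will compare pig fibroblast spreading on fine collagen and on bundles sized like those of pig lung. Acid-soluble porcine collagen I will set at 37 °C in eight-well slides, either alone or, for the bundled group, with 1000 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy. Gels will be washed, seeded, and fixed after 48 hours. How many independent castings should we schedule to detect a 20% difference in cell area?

Comments. Any replicate count assumes that the groups differ as intended, and here that rests on an additive chosen to fill space during assembly. Polymers that fill equal space can impede movement very unequally, so occupancy alone doesn't fix the size of the product.

Your very long PEG may leave the bundled group with quite small fibers. You could then obtain a precise null result and wrongly decide that the cells ignore bundling.

In rat-tail collagen at full occupancy, 1000 kDa PEG yields short, kidney-like microfibers, while 8 kDa yields long, thick bundles. Higher viscosity is a possible reason. Uncrowded gels are finest, and casting at 4 °C doesn't equal the 8 kDa result. That ranking is only a suspicion for porcine collagen, so settle it before booking the castings.

1. Measure fiber widths and lengths in confocal images of Picrosirius red-stained pig lung.
2. Pilot 8 kDa PEG at, above and below 200 mg/mL final, beside your two existing conditions.
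3. Mix double-strength PEG in PBS 1:1 with 2.25 mg/mL collagen at pH 7.5, incubate for one hour at 37 °C, and wash twice.
4. Image by reflectance and choose the closest match to lung, using the same analysis for both. Measure stiffness too, since it may rise with bundling.
5. Estimate the variation in cell area between castings of that recipe, and calculate the replicate number from it.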